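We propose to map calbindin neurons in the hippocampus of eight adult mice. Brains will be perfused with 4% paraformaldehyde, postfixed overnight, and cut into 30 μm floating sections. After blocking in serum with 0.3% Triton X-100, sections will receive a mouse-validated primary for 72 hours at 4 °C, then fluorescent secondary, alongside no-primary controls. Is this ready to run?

The protocol trusts a single bath of antibody to reach cells inside a slice. Probes that must soak inward can leave deep targets unseen, so I considered whether neurons would be missed.

That requires material dense or thick enough to hold the probe back for the whole incubation. Human brain fixed for years and cut at 50–100 μm probably presents such a barrier: labeling can stay faint and superficial until fresh primary is supplied for another round or two.

These brains, however, will be fixed only overnight. Thin, permeabilized sections of briefly fixed mouse brain are standard material for a single incubation, and three days is ample for labeling cell bodies. I recommend running it as written.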